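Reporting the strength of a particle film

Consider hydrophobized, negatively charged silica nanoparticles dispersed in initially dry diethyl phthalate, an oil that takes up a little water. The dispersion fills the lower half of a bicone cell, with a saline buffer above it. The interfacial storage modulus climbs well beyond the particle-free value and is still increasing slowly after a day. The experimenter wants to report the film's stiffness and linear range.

Report the modulus as a film property at a stated age. Correct for bulk drag, finish with an amplitude sweep to locate the linear limit, and repeat on fresh interfaces. Sediment can mimic a strengthening film when dense particles lie in an upper oil, where absorbed water may aggregate them and send them down onto the interface. Here the dispersion is the lower phase, so aggregates would fall away from it. Settling tests at different water contents are therefore unnecessary, and the slow rise can be read as continued film development.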